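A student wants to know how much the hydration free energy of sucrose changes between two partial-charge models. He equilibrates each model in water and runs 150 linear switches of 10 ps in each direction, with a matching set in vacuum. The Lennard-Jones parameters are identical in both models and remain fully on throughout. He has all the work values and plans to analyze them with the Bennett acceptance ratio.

**1. When does fast linear switching call for a different path?**

It does when the solvent must rearrange abruptly, as when a bulky solute is inserted within picoseconds. Water stays inside the growing soft core and leaves late and irreversibly. Enveloping distribution sampling, added to the soft core with negative s and an offset moving between the end-state mean energy gaps, then helps by clearing the cavity sooner.

**2. Does that apply to this sucrose calculation?**

It does not. Although sucrose is fairly large and the switches are short, its Lennard-Jones interactions exclude water the whole time. Only charges change, so nearby water mainly reorients around an existing cavity. A feedback path would offer little, and linear switching is appropriate.

**3. How should he finish?**

He should apply the Bennett acceptance ratio to each leg and subtract the vacuum result from the water result. That gives the second model's hydration free energy minus the first's. As always, he should confirm that forward and negated backward work distributions overlap, and lengthen the switches if they barely do.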